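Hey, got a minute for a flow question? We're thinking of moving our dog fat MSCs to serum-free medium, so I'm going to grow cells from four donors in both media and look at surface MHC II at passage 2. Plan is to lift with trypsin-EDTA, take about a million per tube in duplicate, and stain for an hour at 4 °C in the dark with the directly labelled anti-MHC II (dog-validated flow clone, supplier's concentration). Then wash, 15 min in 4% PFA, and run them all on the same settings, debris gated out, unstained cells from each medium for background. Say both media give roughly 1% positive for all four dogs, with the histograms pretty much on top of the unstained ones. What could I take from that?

Let's follow the cells through and ask what could make a positive one look negative. Trypsin comes first, because it cuts surface proteins as well as attachments. To fool us, though, it would have to remove almost all of the epitope in every sample. Folded MHC II generally survives a brief lift, so some dimming is much more plausible than complete erasure. We should keep exposure short and stop it identically in both arms, remembering that serum-free medium may not quench trypsin.

Next, could the antibody simply fail to bind? It is validated for dog flow cytometry, and an hour in the cold at the recommended concentration is ample. The cold limits internalisation, washing removes the EDTA, and PFA arrives after binding, so it cannot mask the epitope beforehand. Failure is unlikely, although dog blood mononuclear cells stained alongside would cheaply confirm that the vial works.

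PFA can also raise autofluorescence and dim some dyes, and the two media may give different backgrounds. Fifteen minutes followed by a wash should have a modest effect, enough to hide only very faint staining. Our unstained cells from each medium account for the background, provided we fix them too. Nonspecific binding and dead cells would mostly add signal, so they would not explain overlapping histograms.

So we can take the result at face value: at passage 2, cells from these four dogs have little or no detectable surface MHC II in either medium, with no sign that going serum-free induces it. That is what we expect of resting adipose MSCs, and 1% is about what a gate set on unstained cells lets through anyway. It supports the switch for this marker. Whether the cells upregulate MHC II during inflammation is a separate question, which we could address with a canine interferon-gamma challenge.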